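Four days into inflammation, a mouse's abdominal cavity can hold a normal number of macrophages even though these immune cells move poorly. Possibly they both enter and leave more slowly. The general difficulty is that a head count cannot separate two flows that offset each other.

**Exercise**

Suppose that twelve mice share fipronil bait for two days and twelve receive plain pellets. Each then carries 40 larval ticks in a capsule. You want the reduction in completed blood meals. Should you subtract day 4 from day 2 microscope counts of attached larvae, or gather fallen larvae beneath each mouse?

**Solution**

Subtraction also reads movement from occupancy, so gains can conceal losses. The capsule corresponds to the cavity, late or newly visible larvae to incoming cells, and fed larvae to outgoing ones. Dead larvae also stay attached, and many feeders are never seen. Treated mice can thus appear to release no fed ticks when several have escaped.

Gather the larvae, because subtraction exaggerates protection. House mice singly over water moats, searching twice daily from infestation through day 4, and onward until feeding ends. Calculate the percentage reduction in replete larvae per mouse relative to controls, then repeat for nymphs after about eight weeks. List each mouse's yield, as every survivor may come from one underdosed animal.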